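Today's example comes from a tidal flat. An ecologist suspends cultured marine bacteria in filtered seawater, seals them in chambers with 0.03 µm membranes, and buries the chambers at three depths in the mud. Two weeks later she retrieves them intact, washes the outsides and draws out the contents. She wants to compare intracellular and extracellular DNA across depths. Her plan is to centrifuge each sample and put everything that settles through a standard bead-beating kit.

Before approving any such plan, ask what will actually be in the tube when the cells break. If you scoop up sediment, mineral grains go in along with the bacteria. Those grains can take away more DNA than their attached cells deliver, even at a routine load of 200 mg. Adsorption and shielding are possible explanations, although neither is proven. In that situation, separating the cells before lysis can improve yield.

Now look at where her bacteria have been. They were sealed in filtered seawater behind a membrane that keeps sediment grains out. The mud surrounded the chamber, but it is not in the sample. She has no matrix to remove, and her plan is right.

Let us walk through it. First, she mixes each sample gently and records the volume she takes. Second, she spins it at 10,000×g for 30 minutes at 4 °C. Third, she transfers the supernatant and purifies its extracellular DNA with no lysis step. Fourth, she takes up the complete pellet in lysis buffer, bead-beats it and follows the kit to elution. Fifth, she measures her target in both fractions by digital PCR, confirming with a dilution that the reaction is not inhibited. Finally, she multiplies copies per microlitre of eluate by the elution volume and divides by the sample volume represented. That gives her recovered copies per millilitre at each depth.

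She needs no detachment washes or slow spins. They would add transfers, and every transfer is a chance to lose cells.

Should you ever sample the surrounding mud itself, do not assume the answer in either direction, because laboratories have had differing results. Spike it with whole gram-positive and gram-negative cells, and see whether adding the solids to the separated cells raises or lowers recovery. For the chamber contents, the ordinary extraction will do.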